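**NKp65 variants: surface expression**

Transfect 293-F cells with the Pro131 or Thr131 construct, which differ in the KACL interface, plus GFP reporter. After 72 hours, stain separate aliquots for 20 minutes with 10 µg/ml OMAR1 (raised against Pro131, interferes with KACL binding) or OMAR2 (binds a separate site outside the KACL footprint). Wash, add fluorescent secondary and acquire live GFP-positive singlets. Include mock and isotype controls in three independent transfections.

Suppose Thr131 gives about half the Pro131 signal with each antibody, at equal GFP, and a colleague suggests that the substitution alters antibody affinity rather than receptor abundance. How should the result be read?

Follow a Thr131 receptor from its synthesis to the cytometer. For 72 hours it has to fold, pass quality control in the endoplasmic reticulum, reach the surface and stay there. Losing a proline could make any of those steps less efficient, while equal GFP indicates that the cells received comparable amounts of DNA.

The receptor then spends 20 minutes in roughly 67 nM antibody, followed by washes during which weakly bound antibody can leave. Your colleague's concern is reasonable for OMAR1, which was raised against Pro131 and may touch the altered interface. With that antibody alone, the result would be ambiguous. But a receptor in the other aliquot meets OMAR2 at a separate site and gives the same reduction. For affinity to explain this, the substitution would have to disturb both sites enough to halve the retained antibody at a concentration that is usually near saturation. A long-range conformational change is possible, but it would be unlikely to affect two different antibodies equally. If OMAR1 binding were appreciably impaired on top of an expression defect, its signal should fall further than that of OMAR2, and it does not.

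During staining and the wait for acquisition, the receptor also sits on a living cell, where antibody cross-linking could trigger its uptake. To create this result, Thr131 would have to lose half its label relative to Pro131 in that short period, with either antibody. That is unlikely with ordinary cold staining, which largely stops endocytosis.

I would read the result as Thr131 having about half the surface abundance of Pro131 in these cells. The agreement with OMAR2 makes altered antibody affinity a poor explanation. The experiment leaves open whether folding, trafficking or turnover is responsible, and it does not measure affinity for KACL.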